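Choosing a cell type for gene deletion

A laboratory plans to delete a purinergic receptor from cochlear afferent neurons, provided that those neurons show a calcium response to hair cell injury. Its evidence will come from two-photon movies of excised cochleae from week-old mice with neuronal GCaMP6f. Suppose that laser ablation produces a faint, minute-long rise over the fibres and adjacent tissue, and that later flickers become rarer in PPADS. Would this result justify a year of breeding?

The essential step is to damage indicator-free cochleae in exactly the same way. Ablate several sites in about three week-old animals, use the same imaging settings and analysis, and compare the raw fluorescence change with that in GCaMP tissue. Raw values matter because dividing by very different baselines obscures how much light each tissue adds.

The supposed result could arise with no neuronal calcium response at all. Excised mouse cochlea can brighten without an indicator, and its damage response lasts about a minute. PPADS also reduces this intrinsic activity, although an effect on the immediate response is not established. The source of the light remains uncertain, but both its timing and its drug sensitivity can mimic the evidence on which the breeding depends.

If the control shows negligible brightening, the calcium reading stands and the project can proceed. If it brightens appreciably, record indicator-free tissue with and without PPADS, and restrict analysis to fibres verified by GFP immunostaining. Tight outlines alone may still admit intrinsic light. Begin breeding only if those fibres clearly exceed the matched control.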